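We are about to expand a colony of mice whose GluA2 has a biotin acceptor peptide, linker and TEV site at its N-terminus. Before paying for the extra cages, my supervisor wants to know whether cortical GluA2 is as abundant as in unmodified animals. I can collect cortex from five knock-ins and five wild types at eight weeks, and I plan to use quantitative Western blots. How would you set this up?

A Western band reflects both how much protein is in the lysate and how well that protein is detected. For GluA2 with this insert, the attached tag lowers the signal and produces a smeared doublet. Cutting it off yields a single band of wild-type intensity, so untreated cortex could lead you to reject a normally expressing line.

Why this happens has not been resolved. The peptide itself might be responsible, or a modification on it might be. You don't need to distinguish these, since cleavage restores the signal in either case.

First, select an antibody that binds GluA2 outside the piece being removed. Prepare a separate lysate from each mouse, leaving out SDS and iodoacetamide and avoiding heat so that TEV can work.

Next comes the essential step. Split all ten lysates, and give one half TEV and the other vehicle. Incubate both for 1 hour at 30°C. One part protease to fifty parts protein by mass, at pH 8 with 1 mM DTT, is a generic starting recipe that you should pilot. Only then denature, and blot the four conditions together at loads within the linear range.

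Inspect the digestion before calculating anything. The treated knock-in should have one band near wild-type size and no anti-tag signal, and wild type should be unaffected. Otherwise, fix the digestion and repeat.

Integrate the full band region, including any smear, and normalize to loading. Divide the knock-in mean by the wild-type mean for each treatment, with confidence intervals. A shift larger than replicate scatter shows that the tag distorts the measurement, though it says nothing about how. If the cleaved ratio remains low, the shortage may be real, and you should follow it up independently, for example by 15F1 immunostaining.

Give your supervisor the cleaved ratio as the abundance estimate, and use that to decide on the cages.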